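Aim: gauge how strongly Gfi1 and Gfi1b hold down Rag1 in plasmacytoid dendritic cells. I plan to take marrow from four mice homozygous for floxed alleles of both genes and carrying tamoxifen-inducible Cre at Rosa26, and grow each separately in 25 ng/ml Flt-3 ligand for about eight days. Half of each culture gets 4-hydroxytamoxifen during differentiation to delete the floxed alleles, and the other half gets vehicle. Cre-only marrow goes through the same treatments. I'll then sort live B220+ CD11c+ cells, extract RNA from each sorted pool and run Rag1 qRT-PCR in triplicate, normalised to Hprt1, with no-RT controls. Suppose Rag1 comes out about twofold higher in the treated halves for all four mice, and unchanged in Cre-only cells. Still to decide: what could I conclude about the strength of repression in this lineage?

Inducible Cre recombines each allele with imperfect efficiency, and bulk qRT-PCR averages over whatever cells result. Here four alleles must go, and because Gfi1 and Gfi1b overlap in function, one survivor may maintain much of the repression. Sorting on B220 and CD11c does not select for deletion, and it could enrich escapers if losing these factors impairs development or survival. The Cre-only cultures control for Cre and drug effects but say nothing about deletion efficiency.

The possible dilution is large. Assuming only fully deleted cells respond, a twofold pooled rise means about 2.1-fold per cell if 90% are deleted, fivefold if 25% are, and elevenfold if 10% are. Deletion in culture is often efficient, but nothing here measures it, and all four mice could share the same shortfall.

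The result would show that these factors restrain Rag1, directly or indirectly, with twofold as a lower bound. Before calling the repression weak, quantify the intact alleles of both genes by genomic qPCR in the same sorted pools.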